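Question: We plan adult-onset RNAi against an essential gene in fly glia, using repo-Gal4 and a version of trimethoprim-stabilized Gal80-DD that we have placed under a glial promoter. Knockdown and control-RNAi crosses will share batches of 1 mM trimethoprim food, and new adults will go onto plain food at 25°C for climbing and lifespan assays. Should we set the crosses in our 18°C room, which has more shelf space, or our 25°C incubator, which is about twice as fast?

Best answer: Many would worry about an antibiotic disturbing the gut flora, but your controls get the same exposure, so that alone won't separate the groups.

I'd look harder at the assumption that a repressed system does nothing. Repression usually lets a trickle through, and a responsive process can turn that into a large effect. In stationary cultures of the microbe Haloferax, a self-assembling fluorescent protein forms spots in about as many cells without inducer as with it. The spots are much dimmer, but a little protein is probably enough to make one.

Your trickle would be hairpin RNA, and your responsive process would be glial development. Adults could emerge damaged, leading you to exaggerate how much mature glia need the gene.

With the neuronal driver nSyb-Gal4, this is a known problem: trimethoprim-stabilized Gal80-DD represses only partly at 25°C, and much better at 18°C. For repo-Gal4 it is a suspicion, because drivers differ in their response to temperature.

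Take the 18°C room, keep the progeny on 1 mM drug through pupation, and make your transfer at eclosion. Pilot both temperatures, with and without drug, scoring the knockdown's own cellular defect in larval glia and climbing on day 1. Reporters and eclosion counts can overlook leak, so proceed when those two direct measures match controls.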